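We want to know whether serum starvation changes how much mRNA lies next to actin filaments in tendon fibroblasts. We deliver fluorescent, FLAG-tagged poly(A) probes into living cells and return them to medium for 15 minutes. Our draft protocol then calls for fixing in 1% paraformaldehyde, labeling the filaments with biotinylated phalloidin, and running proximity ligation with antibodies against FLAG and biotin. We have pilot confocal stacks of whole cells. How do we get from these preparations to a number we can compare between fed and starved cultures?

Start from what produces a punctum. A probe must be bound to RNA, a label must be bound to a nearby filament, and the antibodies on both must support ligation and amplification. The probe binds while the cell is alive, so the filament label decides the fixative.

When that label is an antibody against vimentin, paraformaldehyde (PFA) can undercount contacts despite normal staining, even in cytoskeletal buffer. There, methanol followed by acetone gives more signal without detectable probe loss, and fixatives must be compared on the ligation readout. Here, however, the label is phalloidin, whose binding is preserved by PFA and disrupted by methanol. Your planned fixation is right.

1. After the 15-minute recovery, fix in 1% PFA in PBS for 10 minutes.
2. Permeabilize in 0.2% Triton X-100 for 5 minutes, wash, block and apply the phalloidin.
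3. Titrate the antibodies, starting two- to twentyfold more dilute than for immunofluorescence. Add the proximity probes, ligate and amplify identically for fed and starved cells.
4. Include untagged RNA probes, which should give about 0.2% overlap or less. Also include cells with depolymerized actin, in which the signal should nearly vanish.
5. Collect whole-cell stacks, count puncta and measure RNA probe volume with consistent thresholds.
6. A cell with more labeled RNA has more opportunities to form puncta, so calculate frequency = number of puncta / probe volume.
7. Neighboring puncta can merge, so also calculate overlap = 100 × probe volume overlapping ligation signal / total probe volume.
8. Compare both measures between fed and starved cells across independent repeats.

Expect F-actin overlap in the tens of percent. Because labeling is deliberately incomplete, this is a relative measure of association, which is what your comparison needs.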